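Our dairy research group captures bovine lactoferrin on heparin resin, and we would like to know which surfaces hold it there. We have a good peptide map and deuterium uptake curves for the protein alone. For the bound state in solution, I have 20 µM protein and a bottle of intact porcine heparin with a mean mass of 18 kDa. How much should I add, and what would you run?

Most people would calculate occupancy and add enough ligand to saturate the protein. That calculation misses the way long heparin gathers several proteins through loosely specific electrostatic contacts, possibly aggregating them. Protection can become global and coverage can collapse at just one chain per protein.

Put lactoferrin in fivefold molar excess instead. Multiply protein concentration in µM by chain mass in kDa, then divide by 1000 times the ratio: 20 × 18 / 5000 gives 0.072 mg/mL heparin. Run this beside free protein and a 2:1 mixture containing 0.18 mg/mL.

After confirming a size-exclusion shift in the exchange buffer, label all three, including an exposure no longer than 30 seconds. Examine peptide recovery and isotope envelopes as well as uptake. Cut the heparin if peptides disappear or protection is everywhere, and step it up if nothing moves. Settle on the lowest dose giving a repeatable, confined footprint, and see whether that footprint is positively charged.

Results elsewhere have been mixed, so let this pilot decide whether lactoferrin behaves this way. Salty buffer may call for more heparin.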